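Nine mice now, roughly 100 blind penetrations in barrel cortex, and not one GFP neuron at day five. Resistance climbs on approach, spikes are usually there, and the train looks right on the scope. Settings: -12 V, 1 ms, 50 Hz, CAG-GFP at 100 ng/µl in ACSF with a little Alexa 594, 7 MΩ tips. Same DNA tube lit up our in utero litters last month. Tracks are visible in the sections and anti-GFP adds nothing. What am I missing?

My best bet is the ACSF, which can give good contacts but no expression in mouse cortex. Sodium entering porated cells may harm them, though the mechanism is uncertain. Put the DNA and Alexa in internal solution (in mM: 125 potassium gluconate, 10 NaCl, 20 HEPES, 3 Mg-ATP, 0.4 Na-GTP; pH 7.3, 290 mOsm) and filter. Keep your settings and try two or three mice, expecting roughly one cell per six penetrations.

Check the current beforehand, since a scope on the stimulator output only shows what is being sent. Measure through a 10 kΩ resistor in the ground return with the pipette in saline. At 12 V and 7 MΩ, expect about 1.7 µA, or 17 mV. If it's much less, check the connections and the headstage's voltage limit.

If those mice are blank, use your Alexa in one acute mouse. Electroporate several superficial cells, ideally under two-photon, or perfuse immediately and look in sections.

If somata don't fill, improve the contact. Stop at a resistance rise of 8 to 10 percent, release positive pressure and confirm spikes, evoking them in silent cells (2 to 5 ms, 10 to 200 nA).

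If cells fill but bleb or fall permanently silent, you're killing them. Try 10 to 15 MΩ tips, -10 V and 0.5 ms, and withdraw slowly.

If they fill and stay healthy, suspect the DNA in the pipette mix, which the in utero result doesn't test. Remake it, measure the concentration after filtering, and check expression at 48 hours. I'd hold off on larger batches until you get GFP cells reliably.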